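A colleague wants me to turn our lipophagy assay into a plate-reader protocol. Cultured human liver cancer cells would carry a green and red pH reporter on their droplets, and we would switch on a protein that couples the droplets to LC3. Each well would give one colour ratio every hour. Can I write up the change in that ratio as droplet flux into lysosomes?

Not yet. Such coupling lowers lysosomal acidity readings in HepG2 cells and causes triglyceride to leave by lysosomal exocytosis, so I expect a well ratio to understate delivery. I'll image matching induced and control wells live, adding tagged LAMP1 and a neutral lipid dye, and score the reporter on fully enclosed droplets. I'll also compare triglyceride in medium and cells. If many enclosed droplets go undetected, I'll try enclosure counts first. If export is substantial, it gets its own readout. If detection is nearly complete throughout and export is negligible, I'll keep the plate reader for measuring delivery.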